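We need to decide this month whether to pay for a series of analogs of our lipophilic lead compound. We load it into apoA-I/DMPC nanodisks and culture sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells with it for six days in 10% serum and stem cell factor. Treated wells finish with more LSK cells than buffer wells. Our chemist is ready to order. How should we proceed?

Hold the order until the loaded disks have beaten empty disks matched for composition, lipid and apoA-I dose, residual detergent and feeding. The carrier alone can increase total and LSK numbers without detectable β-catenin stabilization, whatever HDL's suppressive effects in vivo suggest. Evidence is sparse, so measure this yourself.

Run buffer, empty and loaded wells in several independent sorts. For both viable totals and absolute LSK counts, calculate empty/buffer and loaded/empty within each sort. Commission analogs only if loaded/empty reliably exceeds one for LSK cells. Otherwise you may be optimizing a compound that contributes nothing.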